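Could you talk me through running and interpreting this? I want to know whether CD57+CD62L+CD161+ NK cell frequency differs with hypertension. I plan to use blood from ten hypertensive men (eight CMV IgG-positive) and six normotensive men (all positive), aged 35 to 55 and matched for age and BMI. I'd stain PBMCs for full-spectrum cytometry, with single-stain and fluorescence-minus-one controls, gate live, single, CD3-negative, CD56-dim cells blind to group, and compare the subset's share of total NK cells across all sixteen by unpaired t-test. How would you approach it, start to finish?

On its face, this is a straightforward comparison, and a difference would mean that the subset is associated with hypertension in these men.

What gives me pause is CMV, which expands CD57-positive NK cells that tend to be low in CD62L and CD161. Both seronegative men are hypertensive, so could they create a difference? They make up only a fifth of that group. If they sat a full standard deviation from the others, they would move its mean by 0.2 standard deviations, whereas ten versus six needs a gap of roughly 1.1 to reach significance. They would have to be extreme to produce that, which would also inflate the variance and be obvious on a dot plot. Fourteen of your sixteen men share the same status, so I'd keep everyone.

I'd draw blood at a consistent time of day and process it promptly and identically, since CD62L sheds with handling and freezing. Mix both groups in each run, unmix with your single stains and an unstained sample, and set the three marker gates from the fluorescence-minus-one controls. Aim for a few hundred subset events per man. Divide the triple-positive CD56-dim count by all NK cells, dim plus bright, then unblind, plot every donor and report the t-test with the mean difference and confidence interval.

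A null result would leave modest effects open, but a clear difference supports an association with hypertension. Run it as planned.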